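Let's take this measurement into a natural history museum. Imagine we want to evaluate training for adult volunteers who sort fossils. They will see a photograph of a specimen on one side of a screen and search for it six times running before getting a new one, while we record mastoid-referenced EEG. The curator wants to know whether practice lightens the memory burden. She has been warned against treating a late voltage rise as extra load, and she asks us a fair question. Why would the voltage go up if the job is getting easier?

The cause is unsettled, but the pattern is clear. When adults look for the same photographed object on consecutive trials, voltage 475 to 700 milliseconds after the cue is generally negative, and repetition makes it less so. Meanwhile people get faster, they make fewer mistakes, and their contralateral delay activity, our index of visual working memory storage, gets smaller.

Remember that an electrode adds up overlapping sources. You can raise a sum by removing something negative or by adding something positive. So perhaps photographs evoke a negative slow wave that weakens with repetition. Or perhaps that negativity stays put, and a recognition-related positivity or a lingering N400 effect rides on top. Neither account requires anyone to work harder. If we applied the customary rule that more positive means more load, we would risk telling the curator that practice burdens her volunteers.

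Happily, the same procedure works under either account. First, baseline to the 200 milliseconds before the cue, and average presentations one, two, three with four, and five with six. Second, look at the sign of the waveform at Fz, Cz and Pz, and map the scalp for each stimulus type. Does it actually resemble the usual late positive component?

Third, take three separate means. The N2 is 200 to 250 milliseconds at Cz, the N400 is 350 to 450, and the late window is 475 to 700 at Cz. We keep them apart because the N400 changes too, being most negative when a photograph is new.

Fourth, and this matters most, measure response time, accuracy and contralateral delay activity in those same bins. For the last, use PO7/8 and P7/8 from 300 to 1000 milliseconds, contralateral minus ipsilateral to the cue.

Expect better performance with shrinking delay activity. On that result, we tell the curator that practice reduces the storage demand, and we list the late rise in her report as a voltage change.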